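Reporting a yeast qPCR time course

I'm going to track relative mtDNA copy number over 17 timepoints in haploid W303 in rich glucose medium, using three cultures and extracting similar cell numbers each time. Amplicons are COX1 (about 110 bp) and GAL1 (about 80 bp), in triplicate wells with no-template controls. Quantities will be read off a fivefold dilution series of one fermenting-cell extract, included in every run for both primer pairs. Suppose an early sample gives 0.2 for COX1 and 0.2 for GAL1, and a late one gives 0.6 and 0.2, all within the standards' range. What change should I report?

Let's divide COX1 by GAL1 within each sample. Early, we have 0.2/0.2 = 1, and late, we have 0.6/0.2 = 3. Each primer pair has its own curve, so differences in efficiency and amplicon length are already accounted for. Both curves use the same extract, so a ratio of 1 means that we match that extract.

Could the extraction itself make the difference? Older cells have tougher walls and may carry over more polysaccharide. However, incomplete lysis largely loses both genomes together, and inhibitors should affect these two short amplicons similarly. We would need a threefold selective bias to erase the result, and the steady GAL1 signal from similar cell numbers gives no hint of trouble.

Does glucose interfere with our reference? It represses GAL1 transcription, but we are counting DNA. Nuclear content per cell can fall as cells collect in G1, which would matter for a per-cell claim, but our ratio is per nuclear genome.

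So we report a threefold increase in mtDNA relative to nuclear DNA, from 1.0 to 3.0 times the fermenting-cell reference. These are relative values, so we shouldn't describe them as copies per cell.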